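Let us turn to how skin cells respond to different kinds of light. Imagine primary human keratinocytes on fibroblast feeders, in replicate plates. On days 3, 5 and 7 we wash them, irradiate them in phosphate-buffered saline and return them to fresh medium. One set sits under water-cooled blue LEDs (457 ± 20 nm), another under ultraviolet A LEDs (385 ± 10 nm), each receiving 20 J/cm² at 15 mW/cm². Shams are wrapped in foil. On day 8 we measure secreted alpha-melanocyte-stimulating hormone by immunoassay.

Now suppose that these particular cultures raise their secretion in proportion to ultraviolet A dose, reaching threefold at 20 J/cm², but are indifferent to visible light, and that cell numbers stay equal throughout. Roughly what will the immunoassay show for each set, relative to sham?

The immunoassay responds to hormone that accumulates between the last medium change on day 7 and collection on day 8. With equal cell numbers, it tracks secretion per cell, provided any background from the medium is subtracted.

Stray ultraviolet from the blue LEDs could give the same signal as a true blue response. However, the ultraviolet A boundary at 400 nm lies 57 nm below their peak. For a roughly bell-shaped spectrum of the stated width, well under 1% of the output falls there. Even a full 1% would deliver only 0.2 J/cm², raising secretion to 1.02 times sham. A 20% rise would require a tenth of the output to be ultraviolet, which is implausible for these LEDs.

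Light could also hide a response by damaging the peptide, but the measured hormone is secreted into fresh medium after irradiation and never sees the lamps. The roughly 22 minutes in saline are shared by the shams.

The ultraviolet A set should therefore read about three times sham, and the blue set should be indistinguishable from sham.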